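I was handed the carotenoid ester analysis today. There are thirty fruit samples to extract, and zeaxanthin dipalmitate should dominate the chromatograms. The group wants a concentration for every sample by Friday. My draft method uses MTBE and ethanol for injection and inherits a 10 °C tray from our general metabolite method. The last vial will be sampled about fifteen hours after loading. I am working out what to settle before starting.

My instinct is to keep pigments cold, but anything this apolar must also stay dissolved. Even with MTBE, cooling could cost me about a tenth of the signal every hour, making late samples look poor. I will set 20 °C and let 0.1–0.2% butylated hydroxytoluene in the extraction handle oxidation.

Crystallization is only the probable explanation, and my extracts may differ. I will therefore inject the strongest hourly for fifteen hours, fit area against time, and proceed if percent hourly drift (100 × slope / intercept) is negligible.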